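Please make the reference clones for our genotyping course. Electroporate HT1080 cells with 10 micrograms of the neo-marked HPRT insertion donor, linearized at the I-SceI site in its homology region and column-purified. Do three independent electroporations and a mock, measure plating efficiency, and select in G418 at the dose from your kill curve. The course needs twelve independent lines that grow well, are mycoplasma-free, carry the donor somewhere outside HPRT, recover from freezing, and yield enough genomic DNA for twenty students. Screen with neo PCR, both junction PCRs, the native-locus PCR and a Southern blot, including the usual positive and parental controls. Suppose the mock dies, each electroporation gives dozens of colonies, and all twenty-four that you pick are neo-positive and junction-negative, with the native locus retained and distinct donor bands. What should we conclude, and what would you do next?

Twenty-four random integrants out of twenty-four is about what I would expect. Cutting within the homology encourages targeting, but HT1080 is a male line, and its lone HPRT locus competes with end joining at breaks throughout the genome. Even if one resistant colony in a hundred were targeted, I would find none in roughly four out of five sets this size. Picking hundreds might turn some up, but the course wants the common outcome.

Could these be untransfected survivors? The dead mock argues against that, and although leftover donor might give a neo PCR product, it would not give distinct Southern bands in expanded clones. Failed junction reactions could hide targeting, but the positive controls cover that, provided they amplified. The native-locus PCR alone would leave me unsure, because an insertion duplicates the homology region and can preserve a normal-looking amplicon. With both junctions absent and donor bands varying between clones, however, hidden targeting is very unlikely.

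I also see little risk of siblings, given three separate electroporations and different band patterns. Some lines may carry several copies or gradually silence neo, but neither changes their value as DNA showing an insertion outside HPRT. Material should be ample, since a confluent flask yields tens of micrograms and twenty students running PCR need only a few. Having twice the required number of clones leaves room for slow growers and poor thaws.

I would conclude that these are independent off-target integrants, as requested, and carry on without further screening or electroporation. That means expanding the best growers, testing for mycoplasma, freezing stocks, thawing a vial of each and confirming DNA yield. Twelve that pass, ideally about four per electroporation, go to the course with their PCR and Southern records.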